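Can delivering a reporter change what it reports? In cotton seedlings, the bacteria used to introduce reporter genes also activate wound genes. Strains giving stronger signals, for unknown reasons, provoke more wound response. In general, organisms react to being prepared, and we risk recording that reaction as normal behaviour.

**Exercise**

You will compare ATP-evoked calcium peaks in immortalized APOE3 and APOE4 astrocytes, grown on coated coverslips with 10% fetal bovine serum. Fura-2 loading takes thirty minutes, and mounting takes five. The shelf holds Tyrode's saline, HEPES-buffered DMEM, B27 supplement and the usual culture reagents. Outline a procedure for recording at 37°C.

**Solution**

Washing and mounting can change the cells' surroundings, and cells may respond before recording begins. The bath corresponds to the bacteria, and an inflated APOE3 peak to the wound response. Choosing Tyrode's would make the genotypes' peaks look alike.

The details have to be learned. In these lines, 2-5 minutes without serum raises APOE3 peaks to APOE4 levels, concealing a roughly 2.5-fold difference. Missing lipoproteins are the probable reason, and B27 also hides the gap. Choose the buffered DMEM and add 10% serum. Wash two or three times in it after loading, wait 20-30 minutes, and record in it, using it also to dilute ATP to 100 µM. Assign five minutes in Tyrode's to separate coverslips, and report those as a withdrawal treatment.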